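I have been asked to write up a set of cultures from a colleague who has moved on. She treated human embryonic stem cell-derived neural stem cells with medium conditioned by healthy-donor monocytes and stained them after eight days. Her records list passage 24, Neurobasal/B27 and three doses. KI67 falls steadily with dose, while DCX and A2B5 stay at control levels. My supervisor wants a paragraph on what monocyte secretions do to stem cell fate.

The pairing of Neurobasal/B27 with passage 24 stops me. That medium can hide a differentiation response while letting proliferation fall, and cells this old can lose the A2B5 response altogether. The tidy KI67 curve therefore gives me no assurance that the other stains could have moved.

Before writing about fate, I will thaw a vial below passage 10 and repeat the treatment in KnockOut DMEM/F-12 with 2% B27, alongside Neurobasal/B27. Both will get the same conditioned batch at 5%, 12.5% and 25% for eight days. Each dose needs an identically incubated cell-free control, and each base needs a known differentiation inducer.

For each marker I will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), looking at whether the treatment effect changes with the base. The evidence for masking is exploratory and rests on one line, so this also checks whether it applies to ours.

Today's paragraph can say only that proliferation fell and the lineage markers were unchanged in this medium at this passage, with masking still possible.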